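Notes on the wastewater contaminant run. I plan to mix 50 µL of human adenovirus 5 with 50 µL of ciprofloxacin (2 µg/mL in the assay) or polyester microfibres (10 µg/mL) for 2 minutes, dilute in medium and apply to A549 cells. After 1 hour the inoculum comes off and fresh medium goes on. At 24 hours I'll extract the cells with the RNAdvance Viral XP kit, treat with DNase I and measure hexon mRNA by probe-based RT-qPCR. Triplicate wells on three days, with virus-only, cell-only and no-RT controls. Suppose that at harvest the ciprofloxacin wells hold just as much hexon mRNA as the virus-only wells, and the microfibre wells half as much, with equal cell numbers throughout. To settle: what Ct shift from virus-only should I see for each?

The conversion depends on Ct tracking hexon mRNA alone, so I would first consider whether either pollutant could reach the PCR and alter the signal. Ciprofloxacin is fluorescent, and fibres could bind nucleic acid or scatter light. To mimic or hide a twofold change, either would have to move the result by a whole cycle. However, you remove the inoculum after an hour, replace the medium and then purify the RNA on washed magnetic beads, which should leave only traces. Ciprofloxacin also absorbs mainly in the ultraviolet, well away from the usual probe excitation wavelengths. A few fibres might cling to the monolayer, but so little polyester is unlikely to capture half the RNA or disturb the reaction. I would not expect a measurable effect from either.

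The other consideration is viral DNA. By 24 hours adenovirus has replicated its genome, and the kit will recover DNA containing the hexon sequence. If much of it survived, it could distort the difference between treatments. Your DNase step addresses this, and the no-RT controls will show whether it worked. If they run at least five cycles later than the matching samples, DNA contributes roughly 3% of the signal or less, which would barely change a one-cycle shift.

You should therefore see a shift of about 0 cycles for ciprofloxacin and about +1 cycle for the microfibres, meaning that the microfibre wells cross the threshold later. The shift is the logarithm of the fold reduction divided by the logarithm of the amplification factor per cycle, so halving gives 1.00 cycle at 100% efficiency and about 1.08 at 90%. If virus-only came up at Ct 22, for example, you would expect about 22 with ciprofloxacin and 23 with microfibres.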